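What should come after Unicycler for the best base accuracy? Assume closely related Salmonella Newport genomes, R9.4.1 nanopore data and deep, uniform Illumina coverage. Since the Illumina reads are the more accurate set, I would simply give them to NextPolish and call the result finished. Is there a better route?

Yes. First polish once with medaka, using the nanopore reads and your basecaller's model, and then do four rounds of NextPolish or POLCA. In Newport assemblies of this kind, medaka plus NextPolish ends with several times fewer errors than NextPolish by itself.

Medaka initially pushes the error count into the low thousands, so the benefit relies on the cleanup. Leave it out if you would follow it with only Pilon, ntEdit or nothing. Since you have NextPolish, run both and keep the final output.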